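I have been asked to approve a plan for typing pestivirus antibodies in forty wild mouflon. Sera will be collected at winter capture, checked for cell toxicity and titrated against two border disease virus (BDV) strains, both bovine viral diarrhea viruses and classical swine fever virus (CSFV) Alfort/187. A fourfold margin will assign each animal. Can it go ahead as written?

I notice that an unknown variant will be judged against a lone example of its possible group. A test can be excellent for the form it was established on and nearly blind to another. Brain tissue that is negative with a sensitive metal stain often contains metal by mass spectrometry, probably because only certain deposits stain.

Alfort/187, from genotype 1, could be that stain. In domestic sheep, antibodies to a CSFV-related ovine pestivirus neutralize genotype 2 strongly but generally favour BDV over genotype 1, possibly through epitope differences. I do not know whether mouflon carry such a virus or respond alike. If they do, I would record border disease and lose the real finding.

One strain cannot cover CSFV, so I will ask for Diepholz and Catalonia01, both genotype 2, in the first run, plus the ovine virus if obtainable. Parallel endpoint titrations should show whether my suspicion holds. I will compare the highest titers by species and refer any fourfold genotype 2 lead to the veterinary authority.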